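Dear student,

When a histidine-tagged protein flows through the nickel column that should capture it, a hasty reader decides that the tag is gone. Yet with positively charged fusions, a night in mild detergent can improve capture. The tag was there, possibly tucked out of reach.

Similarly, when receptor subunits are pulled from tissue, one antibody finds the protein α2δ1 accompanying just one of them, while another finds it with several. Sugars possibly obscure the first antibody's site. In each case, failure to bind passes for absence. Now consider your proposal.

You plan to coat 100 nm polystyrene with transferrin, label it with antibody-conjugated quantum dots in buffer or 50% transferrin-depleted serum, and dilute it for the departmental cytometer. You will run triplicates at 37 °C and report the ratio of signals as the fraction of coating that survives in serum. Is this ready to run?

You too are reading amount from binding, and only one of your samples contains material that could cover the sites. Your epitope is like the tag, and the screen is probably loosely associated serum protein, which depletion leaves behind. You could report an intact coating as mostly stripped. Don't borrow the detergent, which might really strip it. Washing should remove the loose proteins, though firmly adsorbed ones can remain.

Revise the plan to expect only about 5–20% of the buffer signal in serum, even with every epitope retained. Drop the dilution, because single particles disappear into noise. Start near 10¹²/mL so that each event contains many, keep concentration and settings constant, titrate the probe for an hour, and compare unwashed plateaus.

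Then add two samples. Expose one to serum, wash it and label in buffer, where recovered signal shows survival and a deficit calls for a gel to check for exchange or added protein. Label the other in buffer, wash it and read in serum, which tests for optical interference. If both match buffer, and an assay confirms depletion, report the drop as hindered antibody binding.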